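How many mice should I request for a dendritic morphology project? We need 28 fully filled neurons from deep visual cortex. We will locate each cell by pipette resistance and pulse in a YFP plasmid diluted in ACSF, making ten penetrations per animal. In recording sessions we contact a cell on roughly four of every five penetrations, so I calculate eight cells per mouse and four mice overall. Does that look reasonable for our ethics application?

Your calculation treats contacts as labelled neurons, and with ACSF the labelling yield could be near zero however reliably you find cells. Extra animals would not fix that. Base the application on plasmid in potassium gluconate internal solution, the default for blind electroporation in mice.

Specify that you will stop at a resistance increase of 8–10%, release pressure, and check for firing. Silent contacts get brief current injections (2–5 ms, 10–200 nA) and are abandoned if they never spike.

Then use mice = cells needed ÷ (penetrations per mouse × yield per penetration × usable fraction).

With internal solution, allow roughly one labelled neuron per six penetrations, or 0.16. Spike confirmation and tuning may improve this, but do not count on it yet. Assuming that 0.7 of the cells are complete and in the right layer, you need 28 ÷ (10 × 0.16 × 0.7) = 25 mice.

Request two or three pilot animals as well. The solution advice and yield have not been widely replicated, so process those brains first and recalculate with your own yield and usable fraction.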